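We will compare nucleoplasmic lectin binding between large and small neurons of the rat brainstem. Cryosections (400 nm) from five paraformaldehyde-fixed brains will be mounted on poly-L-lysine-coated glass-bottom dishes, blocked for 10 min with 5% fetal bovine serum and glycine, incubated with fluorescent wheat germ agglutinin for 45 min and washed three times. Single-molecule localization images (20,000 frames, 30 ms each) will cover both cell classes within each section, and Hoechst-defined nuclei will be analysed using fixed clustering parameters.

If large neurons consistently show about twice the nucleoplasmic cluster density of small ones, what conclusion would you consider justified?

The first consideration is whether the nuclear signal could be background. A 400 nm section is thin enough for lectin on the coated glass to be in focus, and adsorbed serum glycoproteins could bind it. Noise over 20,000 frames will also yield some false localizations. However, both cell classes share the same section, coating, stain and acquisition. A roughly uniform background would add to both and shrink their ratio. To create a twofold difference, it would have to supply at least half the clusters in large nuclei while selectively sparing small ones across five brains, which is unlikely. Real signal is also expected, because wheat germ agglutinin binds O-GlcNAc, which is abundant on nuclear proteins.

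The second consideration is what a cluster represents. Repeated blinking can turn one lectin into a cluster, and fixed parameters respond nonlinearly to labelling density. More compact chromatin in small nuclei could also leave less accessible space. These effects limit the molecular interpretation and the exact factor, but are unlikely to invent a consistent difference in binding. Sectioning exposes both nuclear interiors directly, and expressing counts per area accounts for nuclear size.

The justified conclusion is that large brainstem neurons have about twice the density of detectable nucleoplasmic lectin-binding clusters, indicating a real difference between the classes in the abundance or organization of accessible ligands. O-GlcNAc-modified proteins are the likeliest source, an assignment that sugar competition and enzymatic removal could confirm. The result would not establish twice as much O-GlcNAc, discrete molecular assemblies or higher transcriptional activity.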